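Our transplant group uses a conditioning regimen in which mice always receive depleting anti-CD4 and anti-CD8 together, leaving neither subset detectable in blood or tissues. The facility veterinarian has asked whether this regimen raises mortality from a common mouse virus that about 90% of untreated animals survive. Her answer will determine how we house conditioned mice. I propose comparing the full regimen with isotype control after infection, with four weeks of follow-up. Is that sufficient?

Yes, your two groups answer her question. Separate CD4 and CD8 depletions are needed when a combined depletion is being used to judge whether either subset matters. In that setting, losing one can be worse than losing both, although models disagree and you would have to check yours with all four groups. Your mice always lose both subsets, and the housing decision depends on exactly that net effect.

Randomize animals to regimen or isotype and run them at the same time, using your normal dosing schedule and identical humane endpoints. Agree with the veterinarian on the smallest rise in mortality that would change housing, and choose the group size to detect it. Reserve a few mice to verify that depletion holds in the infected organ.

Compare survival with one log-rank test at 0.05, and report the difference in surviving proportions with its confidence interval. Record weights daily and measure tissue virus at the end, since conditioned survivors may stay ill or infected for longer. State your conclusion as the effect of the whole regimen.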